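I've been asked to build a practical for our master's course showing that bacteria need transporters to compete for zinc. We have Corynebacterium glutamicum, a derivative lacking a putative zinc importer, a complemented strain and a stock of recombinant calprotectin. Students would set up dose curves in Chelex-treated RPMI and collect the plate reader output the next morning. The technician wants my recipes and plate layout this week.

The choice that matters most is what goes back into the medium. My instinct was to keep every trace metal low, but calprotectin sequesters manganese along with zinc. A zinc importer offers no protection against manganese shortage, so the class might watch every strain fail together. Their main plate should have 25 µM manganese and no added zinc.

I must rehearse it myself. The evidence covers just one transporter mutant in one species, and other labs' findings vary, so I'll check that our strains tolerate the manganese and that the doses and timing work.

My draft instructions are as follows.

1. Add 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄ to the treated RPMI, with MnCl₂ for a final 25 µM.

2. Show that manganese is in excess. One heterodimer holds one ion, and µg/mL divided by 24 gives its µM concentration, so 400 µg/mL removes roughly 17 µM.

3. Combine medium 4:1 with calprotectin in buffer (20 mM Tris, pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol, 3 mM CaCl₂) to give doses from 0 to 400 µg/mL.

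4. Dilute overnight cells 1:20 in unsupplemented treated RPMI, wait one hour, and seed wells at 1:50.

5. Repeat the series with neither metal, with only 25 µM zinc, and with both. An uptake mutant should do worse than its parent on the main plate and improve with zinc.

6. Examine the full curves, then calculate growth at 10–12 hours as a fraction of the same strain's growth in that medium without protein. Give an IC50 only for a converged fit.

I'll allow minimal zinc on the main plate only if a strain can't grow there without calprotectin. Students should also hear that zinc rescue alone is weak evidence, because it saturates the protein's manganese site as well. A second session can provide confirmation using rich medium with 10–25 µM TPEN, zinc add-back and the complemented strain.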